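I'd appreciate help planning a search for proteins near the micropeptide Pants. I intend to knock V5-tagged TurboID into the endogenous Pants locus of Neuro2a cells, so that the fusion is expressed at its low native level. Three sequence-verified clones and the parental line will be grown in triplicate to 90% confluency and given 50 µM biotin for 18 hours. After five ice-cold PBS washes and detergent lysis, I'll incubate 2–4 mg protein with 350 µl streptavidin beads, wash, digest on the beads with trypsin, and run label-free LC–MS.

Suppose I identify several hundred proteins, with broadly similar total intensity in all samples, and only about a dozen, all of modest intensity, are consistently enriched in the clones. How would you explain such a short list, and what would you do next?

Let's start with what TurboID pulldowns were built around: usually a well-expressed bait whose labelling stands clear of the cell's own biotinylation. We have a scarce micropeptide, while the background remains at full strength. Neuro2a cells contain pyruvate carboxylase, acetyl-CoA carboxylase, and propionyl-CoA and methylcrotonyl-CoA carboxylases, all covalently biotinylated. Washing cannot remove them from streptavidin.

Would that matter? As a rough illustration, we might have a few thousand fusion molecules per cell against hundreds of thousands to millions of carboxylase subunits. Each TurboID labels repeatedly over 18 hours, but spreads that label over many proteins. Similar total intensity in parental cells and clones suggests, provided it is not just normalisation, that TurboID contributes little of the captured material. The parental control stops us calling carboxylases neighbours, but cannot recover weak peptides that the instrument missed beneath them.

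The beads add to this. Using 350 µl provides a large surface for nonspecific binding, and on-bead digestion releases abundant streptavidin peptides. Saturation by leftover free biotin is much less likely after five washes with that much capacity.

So we should read the short list as weak specific labelling buried under endogenous biotinylated proteins and bead background. The dozen are reasonable candidates, but do not show that Pants has few neighbours. First we check how much raw intensity belongs to the carboxylases and streptavidin, and whether Pants-TurboID itself is enriched. A streptavidin blot will probably show the same dominant bands near 75 and 130 kDa in every line, with little extra smear in the clones. We should also confirm that the fusion is intact and correctly localised. Then we deplete the carboxylases before capture, or fractionate away mitochondria if Pants lies elsewhere, titrate down the beads, and use protease-resistant streptavidin. Longer labelling is unlikely to help. Finally, we test candidates against a similarly expressed, compartment-matched TurboID control and by co-immunoprecipitation.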